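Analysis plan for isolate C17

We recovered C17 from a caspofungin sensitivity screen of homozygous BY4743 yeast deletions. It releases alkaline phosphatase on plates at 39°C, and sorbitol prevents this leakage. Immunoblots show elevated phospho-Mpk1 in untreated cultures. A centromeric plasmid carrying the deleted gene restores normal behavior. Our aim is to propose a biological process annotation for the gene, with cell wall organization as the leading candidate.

We will first delete both copies of GPD1 and GPD2 in C17 and its parent, then rescore leakage, caspofungin sensitivity and phospho-Mpk1. Both genes must go because either can sustain glycerol production. This tests whether glycerol is overpressurizing a fortified wall, which our existing data cannot distinguish from a weak wall.

Two measurements will accompany the genetics. Intracellular glycerol will be normalized to culture density in unstressed C17, parent and fps1Δ control cells. Washed log-phase cells, in water at A600 0.7, will be incubated with and without Zymolyase 20T at 150 µg/ml, and we will plot the fraction of starting absorbance over time.

We will annotate wall organization if the phenotypes persist, glycerol is normal and digestion is accelerated. Suppression with high glycerol and delayed digestion will indicate glycerol homeostasis. In that event, we will test C17 combined with fps1Δ near 34.5°C, where growth worse than fps1Δ alone suggests overproduction and equal growth suggests retention.

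Because remodeling can make faulty walls hard to digest, conflicting outcomes will be reported as wall stress of unresolved origin.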